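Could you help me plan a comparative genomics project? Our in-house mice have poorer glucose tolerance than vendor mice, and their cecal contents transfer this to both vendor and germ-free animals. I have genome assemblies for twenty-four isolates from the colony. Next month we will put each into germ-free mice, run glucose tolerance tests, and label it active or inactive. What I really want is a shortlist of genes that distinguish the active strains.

Secure the labels first. An active strain could look inactive in germ-free or vendor mice because it needs companions that whole contents supplied. Your comparison would then reject the relevant genes.

Treat in-house mice with an antibiotic that durably normalizes glucose tolerance while leaving part of their community. Withdraw it and give isolates singly, keeping untreated and antibiotic-only in-house controls on saline gavage. Using glucose curve areas, score each strain as (isolate − antibiotic-only) / (untreated − antibiotic-only). Compare gene content against those scores, allowing for relatedness. Save germ-free mice for asking whether hits act alone.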